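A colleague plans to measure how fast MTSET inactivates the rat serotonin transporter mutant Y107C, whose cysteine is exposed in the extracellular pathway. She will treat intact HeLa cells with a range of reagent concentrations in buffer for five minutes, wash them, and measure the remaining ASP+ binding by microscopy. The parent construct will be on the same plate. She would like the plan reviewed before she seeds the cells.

The plan is sound. The thing to check in any experiment like this is whether the reagent can reach the cysteine.

That becomes a problem when the residue faces the cytoplasm. With Cys277 of rat SERT in HeLa cells, too little digitonin leaves some transporter unmodified, so even 5 mM MTSEA removes only about half of binding although full modification abolishes it. That experiment needs 25 μg/mL digitonin.

Her cysteine, however, is exposed in the extracellular pathway. MTSET reaches it directly from the medium, and the plasma membrane is no obstacle. Adding that much digitonin would cost her some binding signal and nearly all uptake while solving no problem. She can follow the usual procedure.

1. She should prepare matched wells of Y107C and the parent construct lacking that cysteine, including reagent-free wells for each.
2. She should make up MTSET just before use, at concentrations spanning little to maximal inhibition, and apply it to intact cells for five minutes at one fixed temperature.
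3. After washing away the reagent, she should add 10 μM ASP+ for five minutes and wash rapidly three times.
4. She should image membrane fluorescence and exclude intracellular signal, so that accumulated dye is not counted as binding.
5. She should subtract the background seen with 10 μM fluoxetine and normalize each construct to its own MTSET-free wells.
6. She should find the IC50 and calculate k = ln(2)/(t × IC50), using 300 seconds for t and molar units for IC50.

The parent curve will show how much inhibition occurs without the introduced cysteine, and a much faster loss of binding in the mutant can be assigned to reaction at position 107. There is no need for a detergent titration. She should go ahead with intact cells as planned.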